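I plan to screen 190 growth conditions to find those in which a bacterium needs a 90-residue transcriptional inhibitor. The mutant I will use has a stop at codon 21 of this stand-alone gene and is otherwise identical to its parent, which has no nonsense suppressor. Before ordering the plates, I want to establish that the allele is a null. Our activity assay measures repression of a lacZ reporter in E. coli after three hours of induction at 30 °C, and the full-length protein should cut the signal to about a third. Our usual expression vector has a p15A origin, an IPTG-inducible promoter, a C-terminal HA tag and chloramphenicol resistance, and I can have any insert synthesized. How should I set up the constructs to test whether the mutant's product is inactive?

The obvious setup is to put the wild-type and mutant genes into our usual vector and compare them with empty vector. Let's consider what each would actually make.

A stop at codon 21 leaves 20 residues. If we clone the whole mutant gene, translation ends before the HA tag, so a blank blot tells us nothing about that peptide. If we instead fuse the first 20 codons to HA, we add nine residues plus any linker to a very short product. That could stabilize it, disrupt it or mask its free end, and we'd be testing a molecule our mutant never makes.

Could we just synthesize those 20 codons untagged? That assumes the remaining sequence contributes nothing. Yet an internal start downstream of the stop could yield a C-terminal fragment covering much of the protein, and small inhibitors can work through a short binding region. Deleting that sequence would give us a reassuring negative while the real allele might remain active. Having no suppressor makes substantial readthrough unlikely, but doesn't prevent internal initiation. Polarity is no concern for a stand-alone gene.

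So we need the entire allele, with its native codons, because recoding could erase an internal ribosome-binding site. The tag could also interfere with a downstream fragment, and our readout doesn't require it.

Let's synthesize the full native gene twice, differing only at codon 21, each ending in its natural stop so that HA isn't translated. We'll use the same promoter and ribosome-binding site and assay both beside empty vector for three hours at 30 °C.

We should expect wild type to give about a third of the signal and the mutant to match empty vector. That outcome is likely and would justify ordering the plates, though it remains evidence from E. coli. If the mutant represses reproducibly, we should screen a clean deletion instead.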